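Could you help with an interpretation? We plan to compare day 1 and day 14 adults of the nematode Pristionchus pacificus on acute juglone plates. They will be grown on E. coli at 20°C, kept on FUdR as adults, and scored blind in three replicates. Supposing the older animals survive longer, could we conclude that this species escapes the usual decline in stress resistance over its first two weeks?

Your claim covers a whole period, whereas your data would cover only its edges. Finishing higher than the start is compatible with steady improvement, but also with a steep gain followed by prolonged deterioration. Survival in a chemical is also ambiguous, because it depends on how much gets in as well as how well the animal copes.

Your day 14 animals might thus be far weaker than day 4 animals that you never tested, and you would announce an escape from aging in a species that is already declining.

In C. elegans, day 1 is an unreliable baseline for just this reason. Juglone resistance can peak near day 3 and then fall, yet remain higher on day 12 than on day 1. Faster feeding might give the youngest worms a larger dose, but uptake is untested, and defenses may really be strengthening. Results differ among labs, and extending them to Pristionchus is only a suspicion.

To check, test staggered cohorts at days 1, 3, 5, 8, 12 and 14 on the same fresh plates. Repeat the series with chronic paraquat and with heat, which requires no uptake, piloting doses for your species. Claim sustained resistance only if old animals stay near the observed peak across these stressors.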